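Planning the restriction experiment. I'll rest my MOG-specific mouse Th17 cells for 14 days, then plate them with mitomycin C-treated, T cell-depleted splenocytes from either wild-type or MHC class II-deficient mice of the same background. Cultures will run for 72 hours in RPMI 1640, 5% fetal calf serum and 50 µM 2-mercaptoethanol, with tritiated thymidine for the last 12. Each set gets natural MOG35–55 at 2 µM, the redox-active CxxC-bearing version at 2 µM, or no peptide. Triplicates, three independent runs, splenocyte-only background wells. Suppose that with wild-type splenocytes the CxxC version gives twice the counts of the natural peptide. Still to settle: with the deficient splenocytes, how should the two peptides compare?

The counts begin with peptide binding to MHC class II. Without class II, either peptide remains in the medium, sticks to surfaces or is degraded, and neither forms the ligand these T cells recognise. Another presenting cell could change that, but mouse T cells make essentially no class II, and few feeders or acquired complexes should survive a 14-day rest.

The unbound CxxC peptide could still exchange disulfides with cell surfaces or serum proteins. To raise counts, however, it would have to drive rested cells into division without antigen recognition. At 2 µM, alongside 50 µM mercaptoethanol and abundant cystine, it adds little bulk reducing capacity, and it has no class II anchor to concentrate it at the synapse.

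Finally, thymidine enters replicating DNA, which stays on the filter while free label washes away. Mitomycin-treated splenocytes contribute little, and their own wells measure that contribution. Nothing in labelling or harvesting favours either peptide.

With deficient splenocytes, both peptides should therefore give similarly low counts, close to the no-peptide wells, and the twofold advantage should disappear. This would show that the response to both requires class II, without establishing how the motif enhances it.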